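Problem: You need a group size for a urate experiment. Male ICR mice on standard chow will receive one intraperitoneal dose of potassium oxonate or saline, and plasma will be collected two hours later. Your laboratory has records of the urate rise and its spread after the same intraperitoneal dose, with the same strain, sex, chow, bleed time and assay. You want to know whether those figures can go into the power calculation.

These readings arise because oxonate slows uricase, so urate accumulates to an extent set by inhibitor exposure, purine supply and time since dosing.

Predictions go wrong when an injected response is scaled up to an oral dose. In chow-fed ICR mice, gavage at 1.5 g/kg twice daily for one to three days can leave four-hour urate near saline levels, and added inosine brings it to only about 120 µM. Yet 250 mg/kg orally each day for a week can raise it without inosine in Kunming mice, with kidney injury. An untried oral regimen therefore needs a pilot.

Here, both the records and the plan use intraperitoneal dosing, and the other conditions match, so use your figures as usual. For 80% power at a two-sided 5% level, each group needs roughly 16 × (SD/difference)² mice. Use the recorded standard deviation and mean difference, and confirm small group sizes with a t-based calculation. Responses vary among laboratories, so check the rise against the saline group you already plan to run.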